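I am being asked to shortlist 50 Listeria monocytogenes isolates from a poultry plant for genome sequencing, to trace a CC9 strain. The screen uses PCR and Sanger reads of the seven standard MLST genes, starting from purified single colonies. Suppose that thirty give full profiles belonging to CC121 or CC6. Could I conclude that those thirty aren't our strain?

Mixed templates would be most people's first concern, but purified colonies take care of that.

I am more interested in the use of a small piece of an organism to reject the whole. If a variant lacks the piece that a test recognises, it passes for absent. An antiserum can miss a protein in this way when a fatty acid is attached near its binding site, possibly masking it. In CC9 screening by qPCR, the marker lmo1118 can be missing from near-identical members of a clone, so discarding negatives can lose real matches.

That error needs a missing signal to be read as a different identity, and my screen involves no such reading. Each of the thirty would have yielded seven actual sequences placing it in another complex. Losing an accessory gene cannot turn a CC9 profile into a CC121 or CC6 profile.

So I could conclude that they aren't our strain. I would exclude them without further testing and choose genomes from the other twenty.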